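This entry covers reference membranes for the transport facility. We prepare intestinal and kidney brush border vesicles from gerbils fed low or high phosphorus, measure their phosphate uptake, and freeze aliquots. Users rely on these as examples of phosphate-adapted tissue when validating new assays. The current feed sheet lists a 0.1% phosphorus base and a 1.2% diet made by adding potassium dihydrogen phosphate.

The feed sheet lists only a monobasic salt, so these membranes reflect acid feeding as well as phosphate. Matching cations with chloride salts cannot correct that.

1. Reformulate with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram as a starting point, because this mixture buffers near pH 7.2.
2. Read both finished feeds in identical water slurries and adjust until they match, because other ingredients shift pH.
3. Balance sodium and potassium, since the mixture brings almost 2% potassium. Check blood bicarbonate and urine pH for remaining acid differences.
4. Standardize meal and harvest times, because both can affect the result.
5. Confirm lower renal uptake and greater urinary phosphate on the high diet to show that adaptation occurred.
6. Compare the base, old and new feeds together before releasing stock. Acidic feed may raise intestinal uptake where matched feed does not, but support is limited to rats and is inconsistent across labs. Label a rise as phosphate-induced only if the new feed also gives it. Otherwise, name the salt on the label.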